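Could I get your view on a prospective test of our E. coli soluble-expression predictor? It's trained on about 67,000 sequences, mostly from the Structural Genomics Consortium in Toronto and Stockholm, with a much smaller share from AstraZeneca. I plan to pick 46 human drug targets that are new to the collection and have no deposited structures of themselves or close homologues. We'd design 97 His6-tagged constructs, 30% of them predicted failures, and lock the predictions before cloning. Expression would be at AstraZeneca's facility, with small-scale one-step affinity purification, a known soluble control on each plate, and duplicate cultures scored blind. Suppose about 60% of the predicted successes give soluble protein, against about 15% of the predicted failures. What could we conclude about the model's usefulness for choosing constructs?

Each of your proteins has to fold as it leaves the ribosome, escape proteases and aggregation during induction, then stay dissolved through lysis, waiting and binding to the resin. A marginal one could precipitate along the way, or survive as a soluble aggregate. But predicted successes and failures face the same handling, and borderline cases would have to be both common and lopsided to create a 45-point gap. What you measure is recoverable soluble protein, which is the outcome you want, although it doesn't establish activity.

Could the AstraZeneca training data give the model a home advantage? The protein experiences a strain, temperature and buffer, and the model might have learned local preferences for these. However, that share of the data is small, the targets are new, and exposed hydrophobic surfaces or truncated domains cause trouble in any E. coli laboratory. Any advantage is probably far smaller than your gap.

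You could conclude that the model usefully prioritizes constructs for unfamiliar human targets in this pipeline. You would have about 41 successes among 68 favoured constructs and 4 among 29 disfavoured ones, a roughly fourfold difference that is convincing even with some clustering by target. Following its advice would raise the success rate in this panel from about 46% to 60%, saving 30% of the work while losing about a tenth of the soluble constructs. With only about two constructs per target, some of that skill may lie in recognizing easier targets, so report separately any targets with contrasting predictions before claiming that it picks the best boundaries within one protein.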